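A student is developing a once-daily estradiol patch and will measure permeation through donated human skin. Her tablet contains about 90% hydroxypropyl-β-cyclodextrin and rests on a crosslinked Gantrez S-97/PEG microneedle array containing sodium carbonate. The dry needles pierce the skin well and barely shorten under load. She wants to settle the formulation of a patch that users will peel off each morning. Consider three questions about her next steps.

**1. Do her checks show that the needles will come out whole?**

No. They describe dry needles, whereas the worn gel is swollen and bathed in dissolved tablet. With this much cyclodextrin, Gantrez/PEG tips can stay behind in skin by 24 hours. The mechanism is unproven and the frequency is unknown, so she must test her own combination.

**2. What experiment would tell her?**

She should leave arrays in skin for a full day, some under her tablet and others under a version made with glucose, which resembles cyclodextrin's subunits but forms no inclusion complexes. She should then view the arrays and unwiped skin microscopically, matching plugs to broken needles, and record the percentage of each array's original needles that lack tips. Breakage with cyclodextrin alone suggests incompatibility. Breakage with both suggests a curing, swelling or handling fault.

**3. What should she change if the pair is incompatible?**

She should change the gel, because the drug needs its solubiliser. PVA/PVP crosslinked with citric acid is the first choice. It must pass the same removal test before she compares delivery.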